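Pigment cell screens are meant to find substances that darken skin. Grown alone, though, the cells lack their neighbours' hormone signals, so an extract that amplifies those signals seems inert. A hormone dose too small to act alone exposes it. In general, an effect that needs two inputs is missed by testing one.

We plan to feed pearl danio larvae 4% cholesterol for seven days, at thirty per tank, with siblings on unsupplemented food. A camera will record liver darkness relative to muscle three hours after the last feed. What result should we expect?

This design also tests one input with no accompanying challenge, and so risks a muted answer. Cholesterol stands in for the extract, and fasting may be the missing hormone's counterpart. If these fish resemble zebrafish larvae, expect a mixture of dark and clear livers that understates the response.

Zebrafish need about 48 hours unfed for nearly all responders to show, and a single day makes little difference. Verify that interval in pearl danios, remembering that prolonged starvation can produce fatty liver unaided.

1. Transfer both diet groups to individual food-free wells.
2. Image at 0, 24 and 48 hours without altering the camera settings.
3. Confirm lipid in a subset with Oil Red O.
4. Score routinely at 48 hours if that best separates the diets and controls stay clear.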